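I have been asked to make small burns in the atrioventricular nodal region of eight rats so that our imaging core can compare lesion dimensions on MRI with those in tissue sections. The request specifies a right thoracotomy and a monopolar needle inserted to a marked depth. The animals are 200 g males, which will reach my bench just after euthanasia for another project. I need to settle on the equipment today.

My first thought is about taking the needle out. Once energized, it tends to bond to heart muscle, and in a living rat the resulting tear can cause fatal hemorrhage. If I needed survivors with chronic block, I would set a smooth 0.8 mm tip on the surface between the fat pad and aorta. Even then I would test it locally, since not all labs find the same thing.

These rats will already be dead, however. They have no circulation, and nobody needs a lasting rhythm change. The core wants a lesion at a known depth, which the needle gives me directly, so I will use it as requested.

I will attach the return electrode, expose the heart, insert to the mark and record the power and duration of each burn. On the first specimen, I will check that the lesion is visible and intact enough to measure. Then I will treat the others identically and match the section planes to the images.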